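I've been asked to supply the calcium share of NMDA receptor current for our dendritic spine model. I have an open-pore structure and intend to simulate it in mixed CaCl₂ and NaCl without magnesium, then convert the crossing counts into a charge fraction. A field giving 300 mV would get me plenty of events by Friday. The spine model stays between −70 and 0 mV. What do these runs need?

Turning up the field is the usual shortcut, but it can wipe out calcium preference. Simulated CaV1 loses it by 200 mV. Whether that reflects weakened calcium block or a fragile model, my receptor simulation might be vulnerable too. I'll compare 300 mV with 70 mV, running until both Ca²⁺:Na⁺ ratios have tight confidence intervals. Calcium's share is 2R/(2R + 1), where R is that ratio. Unless the ratios agree closely, the spine model gets the 70 mV share, as a provisional input for that voltage and mixture.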